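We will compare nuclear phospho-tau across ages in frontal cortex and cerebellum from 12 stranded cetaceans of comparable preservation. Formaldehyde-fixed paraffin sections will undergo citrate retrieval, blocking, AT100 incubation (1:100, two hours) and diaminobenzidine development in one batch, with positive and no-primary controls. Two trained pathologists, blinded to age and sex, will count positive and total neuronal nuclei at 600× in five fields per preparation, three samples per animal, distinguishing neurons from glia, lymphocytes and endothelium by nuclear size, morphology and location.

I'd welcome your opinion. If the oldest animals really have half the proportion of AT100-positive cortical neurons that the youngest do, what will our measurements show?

The measurement depends on judging by eye which nuclei are neuronal and which are stained, so the two pathologists may return somewhat different percentages. To create or erase a twofold age difference, however, their errors would have to be very large or vary with age. Both are trained, use the same morphological criteria and are blinded, and cortical neurons are generally recognisable at 600×. A stricter reader will be stricter with young and old alike. For illustration, true values of 60% and 30% would become 54% and 27% if a tenth of positive nuclei were missed, leaving the ratio intact. Occasionally counting a glial cell as a neuron would shift it only slightly.

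Comparable preservation and a single staining batch limit technical differences between animals, while expressing positives as a share of all neurons allows for differences in cell density. Fields and samples should be pooled to one value per animal for each region, with cortex and cerebellum reported separately. With twelve animals, the precision of the ratio will depend mainly on variation between individuals.

Your measurements should therefore show the oldest animals with roughly half the proportion of AT100-positive cortical neurons found in the youngest, and both pathologists should see that decline.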